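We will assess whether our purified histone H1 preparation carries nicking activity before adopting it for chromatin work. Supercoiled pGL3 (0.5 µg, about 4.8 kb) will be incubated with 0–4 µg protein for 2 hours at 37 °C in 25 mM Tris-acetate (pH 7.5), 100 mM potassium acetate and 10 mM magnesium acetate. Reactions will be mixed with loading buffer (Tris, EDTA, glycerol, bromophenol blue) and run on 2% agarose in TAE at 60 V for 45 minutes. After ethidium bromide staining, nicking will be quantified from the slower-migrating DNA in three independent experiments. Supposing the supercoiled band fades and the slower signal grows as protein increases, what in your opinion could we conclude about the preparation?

I first ask what is actually entering the gel. Nicking relaxes a supercoiled plasmid and slows it, but H1 is a very basic DNA-binding protein, and nothing in this loading buffer removes it. EDTA stops magnesium-dependent nucleases without stripping off histones, and the low ionic strength of TAE favours continued binding.

Is there enough H1 to matter? Roughly, 4 µg is 190 pmol, against 770 pmol of base pairs, or one H1 per four base pairs. That is far beyond saturation, and even 0.5 µg would neutralize much of the DNA's charge. I would expect the supercoiled band to fade into slower complexes, smears or material in the well with no strand breaks at all. A leftover inhibitor from purification might conceivably bind DNA too, but a trace small molecule would contribute little beside this much histone.

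I also doubt that a short run on 2% agarose would separate the forms of a 4.8 kb plasmid well enough to distinguish open circles from complexes.

So I could not conclude that the preparation nicks DNA. The likeliest explanation is ordinary H1 binding, which could also conceal real nicking. I would stop the reactions with EDTA and about 0.5% SDS, digest with proteinase K, and run them on 0.8–1% agarose beside nicked and linear standards, including a sample stopped immediately after adding H1. If the supercoiled band returns, the shift was binding. If open circles persist and accumulate with incubation time above the protein-free control, the preparation has nicking activity.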